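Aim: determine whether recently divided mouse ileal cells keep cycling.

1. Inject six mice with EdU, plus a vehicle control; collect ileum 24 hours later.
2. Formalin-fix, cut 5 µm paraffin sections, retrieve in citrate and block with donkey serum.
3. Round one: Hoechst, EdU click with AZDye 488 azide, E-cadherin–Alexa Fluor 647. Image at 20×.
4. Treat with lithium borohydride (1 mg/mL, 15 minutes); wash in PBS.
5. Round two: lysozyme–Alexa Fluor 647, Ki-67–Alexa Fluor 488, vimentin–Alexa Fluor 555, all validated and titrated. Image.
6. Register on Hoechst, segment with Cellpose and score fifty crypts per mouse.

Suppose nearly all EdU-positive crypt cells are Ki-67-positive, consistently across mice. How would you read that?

Let's trace how a nucleus could end up scored as double-positive. EdU and Ki-67 are both nuclear and both read in the 488 channel, so only the borohydride step separates them. That treatment is normally used on antibody-borne dyes. AZDye 488 is essentially the same chromophore as Alexa Fluor 488, so we expect it to react, but click labelling can load DNA very heavily. Even a small surviving fraction could rival a directly conjugated Ki-67 stain, and we have no image between bleaching and restaining.

Any such residue would turn EdU-positive nuclei into apparent Ki-67-positive ones in every mouse. The vehicle control cannot reveal this because it has no clicked DNA, and antibody titration does not test it. Reusing 647 is less worrying, since membrane E-cadherin looks quite different from lysozyme granules. Segmentation errors in crowded crypts could add some false pairs, but hardly near-complete overlap.

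The overlap could also be real, since most crypt cells above the Paneth zone are cycling. But over 24 hours, labelled daughters move upwards, and many that stop dividing will have reached the villus. Scoring only crypts selects those that stayed in the proliferative compartment. Ki-67 also takes time to disappear, so it does not guarantee another division. Usefully, those departed cells offer an internal check: bright EdU-positive villus nuclei that are dark in round two would argue against carryover.

I would read the result as compatible with continued cycling among cells remaining in the crypt, but provisional until we do two things. First, take a spare EdU-labelled section through both rounds without the Ki-67 antibody, imaging at the Ki-67 settings to see whether residue crosses our threshold. Second, extend scoring onto the adjoining villi. I am unsure whether carryover will prove substantial, but fairly confident that crypt-only scoring risks overstating how many recently divided cells keep cycling.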